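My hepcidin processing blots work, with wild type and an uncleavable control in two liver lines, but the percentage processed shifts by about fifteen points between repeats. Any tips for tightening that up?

My first suspect is the blot, because mature hepcidin is small and cysteine-rich and is lost more easily than its precursor. Run one sample on three separate days. If the percentage moves, the problem is technical, and if it holds, look at the cultures.

For the blot, use Tricine gels, fresh reducing agent and 0.2 micron PVDF, with a short, fixed transfer in 20% methanol. Put a second membrane behind the first once to check for blow-through. Reducing with 10 mM DTT and then alkylating with 25 mM iodoacetamide helps if bands smear. Check with a dilution series that both bands are in the linear range, as saturating the stronger one could easily cost fifteen points.

On the culture side, expression level is the likeliest cause, since too much precursor can saturate furin. If you're transfecting, try a quarter of the DNA, topped up with empty vector, or make stable pools. Keep seeding density, passage range and serum lot constant, and collect over a fixed window after a medium change. Use low-binding tubes, and score medium and lysate separately.

Finally, freeze aliquots of one large wild-type sample and run one on every gel. Compare each condition with the wild type from the same experiment, because some daily drift will remain, and it matters much less when everything shifts together.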